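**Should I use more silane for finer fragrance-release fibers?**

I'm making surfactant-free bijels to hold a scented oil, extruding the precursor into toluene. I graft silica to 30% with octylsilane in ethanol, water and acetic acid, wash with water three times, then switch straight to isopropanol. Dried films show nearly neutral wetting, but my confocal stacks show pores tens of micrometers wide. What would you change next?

**Best answer:** Going straight from three washes into isopropanol stands out, because that water was probably still near pH 3. Your silica stays weakly ionized afterward. Keep the coverage, bring the aqueous dispersion to a measured pH of 7–8 using 0.1 M NaOH, and only then exchange solvents twice.

Extra charge sounds bad for adsorption and scarcely alters contact angles, yet it can make domains around ten times smaller. That estimate applies to dodecyl silica, and octyl may only reach micrometer scale. With your oil, check a small grid of pH against coverage.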